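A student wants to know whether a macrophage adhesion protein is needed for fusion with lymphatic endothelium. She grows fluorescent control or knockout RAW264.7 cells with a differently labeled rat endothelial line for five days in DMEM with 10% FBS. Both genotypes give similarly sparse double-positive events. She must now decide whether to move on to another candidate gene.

**What is the usual analysis, and why does it fail?** One would compare genotypes directly, but serum holds even control fusion near background, concealing any defect.

**How should she repeat the experiment?** She should allow overnight attachment in 5% FBS, wash three times with calcium- and magnesium-free DPBS, and maintain both genotypes for five days in serum-free, low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA.

**When can she judge the gene?** She can decide once controls rise well above background, toward a third of endothelial-labeled cells, and imaging confirms fusion rather than engulfment.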